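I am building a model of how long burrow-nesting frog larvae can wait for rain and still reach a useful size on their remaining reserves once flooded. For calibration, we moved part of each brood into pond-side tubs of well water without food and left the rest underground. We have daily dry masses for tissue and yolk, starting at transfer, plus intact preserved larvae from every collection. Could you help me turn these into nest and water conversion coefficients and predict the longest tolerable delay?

Your prediction depends on whether yolk alone paid for growth in the tubs, so settle that before fitting. Larvae may graze on films and particles in water that looks spotless. They can be full and producing feces by day two, when their underground siblings are still carrying plenty of yolk.

Put the intact specimens from both treatments under a dissecting microscope, expose the gut if needed, and rate yolk, foreign material and feces separately. Fit the coefficients, as dry tissue added per unit of dry yolk consumed, using only collections that precede ingestion. Calculate them brood by brood, with gut contents excluded.

Including later collections could inflate the water coefficient by 1/(1 − f), where f is the share of measured gain due to ingestion. The model would then underestimate the reserves needed at flooding and overstate how long larvae can wait.

Support for this concern is qualitative, so there is no established f to correct with. If even your first tub samples contain foreign material, repeat with earlier sampling, rinsed larvae, filtered water and frequently replaced tubs, and recheck the guts before forecasting.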